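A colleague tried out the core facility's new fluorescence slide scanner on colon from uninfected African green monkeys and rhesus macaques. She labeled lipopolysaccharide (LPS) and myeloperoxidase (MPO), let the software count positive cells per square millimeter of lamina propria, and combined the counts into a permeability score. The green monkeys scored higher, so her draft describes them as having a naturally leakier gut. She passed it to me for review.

The counts may be accurate, but they do not establish permeability. Healthy green monkeys can reach the levels of some chronically SIV-infected rhesus while keeping their epithelium whole and their peripheral nodes almost free of LPS. On any instrument, these signals also reflect retention and resident cells.

I advised her to drop the ranking and treat the counts as two separate baselines, against which later changes can be judged. She should add claudin-3, measure the fraction of epithelial length that is broken, and scan axillary nodes for LPS. An unbroken lining with clean nodes would indicate containment.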